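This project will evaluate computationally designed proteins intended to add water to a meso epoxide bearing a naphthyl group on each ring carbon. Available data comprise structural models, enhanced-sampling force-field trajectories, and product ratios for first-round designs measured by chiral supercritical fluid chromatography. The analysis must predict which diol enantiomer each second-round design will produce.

Force-field trajectories stop short of the transition state, where aryl clashes and conjugation appear to decide selectivity. Even thoroughly sampled counts of reactive poses may therefore perform at chance.

We will instead optimize both competing transition states in 300–350 atom active-site clusters using dispersion-corrected density functional theory. Enantiomeric excess will be estimated as tanh(ΔΔE/2RT), where ΔΔE is the unwanted transition state's energy minus the wanted one's. Because this approach has had little validation, we will first require correct predictions for measured designs of either preference and treat gaps within their errors as ties.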